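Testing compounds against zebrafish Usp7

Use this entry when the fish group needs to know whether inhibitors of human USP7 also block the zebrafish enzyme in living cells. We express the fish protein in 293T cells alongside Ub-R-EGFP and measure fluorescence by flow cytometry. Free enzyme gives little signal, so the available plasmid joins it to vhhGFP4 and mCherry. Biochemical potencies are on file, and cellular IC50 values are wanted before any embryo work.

1. Weaken the nanobody before testing compounds. Make R35Q, identifying the arginine by its position just before the conserved framework 2 tryptophan, and keep the order nanobody, mCherry, enzyme. With unmodified vhhGFP4, even inactive enzyme can stabilize the reporter almost fully. A potent inhibitor would then seem to fail, falsely suggesting a species difference.

2. Prepare active, catalytically dead and enzyme-free constructs for each nanobody tested, and include untethered enzyme. The dead fusion matters most because nanobody alone underestimates rescue without catalysis. Subtracting a high background is no remedy, as almost no signal range remains.

3. Account for expression, since more fusion gives more rescue. Divide transfected cells into logarithmic mCherry bins and fit mean EGFP against mean mCherry with a four-parameter logistic curve. Set an EGFP threshold from untransfected cells and interpolate M, the mCherry level at which the curve crosses it. Relative activity equals M(reference)/M(test).

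4. Keep the variant with strong active signal and the clearest separation from dead enzyme. A bright dead fusion calls for weaker binding, so try E103Q in place of R35Q. An active fusion resembling untethered enzyme binds too weakly. Do not combine the mutations, because that removes the benefit of recruitment.

5. Confirm that a validated inhibitor lowers EGFP. Run FT671 on the corresponding human fusion alongside, so that an assay failure can be distinguished from an insensitive fish enzyme.

6. Establish stable pools and apply dilution series for 16–24 hours. Fit EGFP relative to untreated cells to obtain each IC50. Counterscreen with tethered USP28 to expose nonspecific dimming.

7. Report the limits. The design rests on truncated USP7 and USP28 in 293T cells, so every fish construct needs its own active-versus-dead check. The reporter depends on K48-linked chains and bypasses natural substrate recognition. Cellular potency may be hundreds of times weaker than biochemical potency, and rankings may change.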